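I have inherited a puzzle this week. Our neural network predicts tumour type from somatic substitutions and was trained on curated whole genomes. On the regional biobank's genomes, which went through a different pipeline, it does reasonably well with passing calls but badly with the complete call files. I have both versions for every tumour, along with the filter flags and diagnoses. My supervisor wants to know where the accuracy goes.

I could blame general noise, but one artefact recurring in one sequence context can push every prediction the same way. Removing it alone might close about four-fifths of the gap, though the evidence is narrow and I must measure our share. I will compare the 96-class spectra of failed, passing and training calls within tumour types, then check the most inflated classes for nearby repeats. Keeping the model fixed, I will remove each candidate alone, divide the accuracy regained by the filtered-minus-unfiltered gap, and confirm on held-out tumours. Real predictions still get full filtering.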